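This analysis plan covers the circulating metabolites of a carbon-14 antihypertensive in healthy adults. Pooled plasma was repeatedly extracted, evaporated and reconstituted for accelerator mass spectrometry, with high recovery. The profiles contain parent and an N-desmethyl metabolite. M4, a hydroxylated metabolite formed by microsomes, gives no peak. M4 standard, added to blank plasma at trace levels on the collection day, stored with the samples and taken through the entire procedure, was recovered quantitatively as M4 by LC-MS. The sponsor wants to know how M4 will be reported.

M4 will be reported as below the detection limit in pooled plasma.

A missing peak can mislead when a fragile metabolite decomposes during lengthy preparation, as when an N-hydroxymethyl compound becomes the N-desmethyl product with no loss of label. Where that is possible, minimally processed plasma must be examined first. Here, however, M4 itself came through the same storage and procedure chemically intact. Its missing peak can therefore be read in the ordinary way, and no additional plasma analysis is planned.

The analysis will proceed as follows.

1. Radioactive peaks will be assigned by retention time and LC-MS fragmentation, with the M4 region located using its standard.
2. Each peak will be expressed as a percentage of total plasma radioactivity, taking extraction and column recovery into account.
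3. The detection limit for the M4 region will be calculated from the fraction background and stated with the pooling interval.
4. The N-desmethyl metabolite will be reported at its measured abundance, with no allowance for a contribution from M4.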